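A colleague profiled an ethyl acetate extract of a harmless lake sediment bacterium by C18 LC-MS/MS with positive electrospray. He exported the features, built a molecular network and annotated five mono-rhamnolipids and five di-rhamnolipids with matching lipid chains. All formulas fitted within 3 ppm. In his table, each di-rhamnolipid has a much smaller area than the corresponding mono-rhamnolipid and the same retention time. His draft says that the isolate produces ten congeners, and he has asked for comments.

The table more likely describes five compounds. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably by picking up rhamnose released in the source. Such ions have correct formulas, lose sugar in MS/MS and join networks, so none of that proves production. Calling them parents would be worse, because it would discard the real products. The analysis should be redone as follows.

1. Overlay extracted ion chromatograms for every pair with identical chains that differs by 146.0579 Da, such as the C10-C10 sodium adducts at m/z 527.3191 and 673.3770.

2. Count two compounds only where there are two peaks. A genuine di-rhamnolipid normally elutes earlier on C18, provided that the gradient can resolve the pair.

3. Where apex and shape match, the lighter ion dominates and the heavier has no separate peak, provisionally assign the mono-rhamnolipid. Finding this in all five pairs and in a second separation strengthens the case.

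4. Test the direction, since real di-rhamnolipids also lose rhamnose and intensity is not proof. Compare retention with both kinds of standard, and see whether pure mono-rhamnolipid at a similar concentration gives the heavier ion. Alternatively, purify the peak for HSQC, where one rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm. NMR can miss traces.

5. Use source experiments only as support. Dilution should in principle suppress an ion made from two molecules disproportionately. A lower cone voltage is ambiguous because it may preserve both real parents and artifacts.

6. Assign chains from the accepted compound's MS/MS spectrum. A loss of 170.131 Da marks a terminal saturated C10 unit, and the other chain follows by difference.

7. Report accepted congeners as putative unless a standard or NMR confirms them, and list their coeluting partners as probable source artifacts.

Evidence for sugar addition is limited and the mechanism is inferred, so step 4 deserves real effort. The draft should also avoid claiming that the isolate cannot make di-rhamnolipids.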